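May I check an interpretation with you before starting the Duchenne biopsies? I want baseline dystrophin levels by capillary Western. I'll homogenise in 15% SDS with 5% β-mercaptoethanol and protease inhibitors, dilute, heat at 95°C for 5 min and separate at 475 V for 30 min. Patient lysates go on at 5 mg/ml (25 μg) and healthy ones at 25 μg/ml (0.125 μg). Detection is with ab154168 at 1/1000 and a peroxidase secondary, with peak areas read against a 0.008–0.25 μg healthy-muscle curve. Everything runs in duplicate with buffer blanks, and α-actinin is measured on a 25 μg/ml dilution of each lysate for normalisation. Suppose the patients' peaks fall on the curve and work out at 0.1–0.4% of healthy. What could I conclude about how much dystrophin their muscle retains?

Your arithmetic works: 0.1–0.4% at 25 μg corresponds to 0.025–0.1 μg of healthy muscle, within your curve. But it assumes that dystrophin is detected equally well in lysates differing 200-fold in concentration.

A capillary Western immobilises proteins on a wall of limited capacity, and 5 mg/ml is well above the usual working range. At that load, abundant muscle proteins, especially myosin, can disturb separation and compete for capture, so the signal stops rising in proportion to the amount loaded. Your patient samples will also carry far more of the 15% SDS buffer unless you match it, which can further disturb stacking. The dilute standards escape both effects, and a severalfold loss of signal is plausible. Landing on the curve cannot reveal this, nor can α-actinin measured at 25 μg/ml, where there is no overload.

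You could conclude that dystrophin is detectable, provided the peak is at the expected size, but 0.1–0.4% would probably be an underestimate, and differences between patients may be compressed. Before committing the biopsies, dilute one or two patient lysates serially from 5 to about 0.1 mg/ml in matched buffer, and spike a known amount of healthy lysate into each dilution. Use a load where the calculated percentage is stable and the spike is fully recovered, perhaps around 0.25 mg/ml. At that load your lowest standard equals about 0.6% of healthy, so validate lower standards or report weaker samples as below quantification.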